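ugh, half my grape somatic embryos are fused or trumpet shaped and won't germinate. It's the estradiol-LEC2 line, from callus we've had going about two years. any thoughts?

My best bet is that LEC2 is staying on too strongly or too long. It promotes auxin production and embryo initiation, but cotyledons need a proper auxin gradient to separate, and trumpets often lack a working shoot meristem. In order, I'd suspect:

- Excess induction. Try a one to two week pulse at about a fifth of your usual estradiol, then wash and withdraw it once globules appear. Continued budding from the embryos suggests carryover or leaky expression, which LEC2 RT-qPCR will confirm.
- Auxin carryover or crowding. If you maintain on 2,4-D, picloram or NOA, rinse small clusters and spread them thinly on hormone-free medium with 0.25% activated charcoal, transferring every three to four weeks. Add charcoal only after induction, since it binds estradiol too.
- Culture age. Two years is long enough to lose competence or change ploidy. Recover an earlier stock if you have one, or start secondary embryogenesis from your best embryos, though that won't undo genetic changes.

To separate these, compare no estradiol, a short low pulse and your usual treatment, each followed by medium with or without charcoal. Use three plates each and score shape at four to six weeks. Improvement with less estradiol implicates LEC2, while charcoal helping even uninduced tissue points to auxin. If everything is poor, check leakiness and ploidy, and plan on fresh callus from anthers or ovaries at the next flowering, which may mean retransforming.

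For this batch, concentrate on the normal half. Grape embryos are often dormant even when well formed, so give them two to four weeks at 4 °C, then germinate in light on half-strength MS with 1.5 to 2% sucrose and about 1 µM GA3. Trimming the cotyledons often helps stubborn ones. Fused embryos with a visible apex may shoot on 1 to 2 µM BAP and can be rooted afterwards, but true trumpets are rarely worth the effort.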